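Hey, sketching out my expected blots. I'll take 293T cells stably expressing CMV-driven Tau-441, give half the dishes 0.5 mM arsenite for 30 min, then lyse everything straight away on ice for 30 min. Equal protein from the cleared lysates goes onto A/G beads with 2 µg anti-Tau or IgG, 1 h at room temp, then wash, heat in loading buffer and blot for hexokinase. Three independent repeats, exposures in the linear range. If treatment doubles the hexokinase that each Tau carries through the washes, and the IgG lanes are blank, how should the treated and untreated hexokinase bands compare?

The hexokinase band should reflect how much Tau I capture multiplied by how much hexokinase each Tau retains. The second factor doubles by assumption, so I need to follow the Tau.

Could arsenite change its abundance? Stress can affect the CMV promoter and stalls translation, but Tau turns over across many hours. Thirty minutes followed by immediate lysis should barely alter that pool or total protein.

Could Tau be lost in the clearing spin? Arsenite induces stress granules, but erasing the difference would require halving Tau recovery. Wild-type Tau-441 is very soluble, and cold lysis releases it from microtubules, so a loss that large is unlikely.

On the beads, altered phosphorylation could change capture by a phospho-sensitive antibody, but an ordinary total-Tau antibody should recover similar amounts from both samples. Dissociation during incubation and washing is already included in the stated doubling. Heating then releases the hexokinase, which runs near 100 kDa, clear of the reduced antibody chains.

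With blank IgG lanes and linear exposures, I expect the treated hexokinase band to be about twice as intense as the untreated one. Reprobing should show similar Tau in both pulldowns, so the hexokinase-to-Tau ratio should also double.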